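Ten minutes in acidified water can cost a fixed cell nucleus over a third of its volume. Microscopists use acid to make DNA dyes blink, but adding it abruptly makes the DNA seem more densely packed than it was. The mechanism is unknown. The general point is that a size can be measured accurately and still be a product of the preparation.

Exercise

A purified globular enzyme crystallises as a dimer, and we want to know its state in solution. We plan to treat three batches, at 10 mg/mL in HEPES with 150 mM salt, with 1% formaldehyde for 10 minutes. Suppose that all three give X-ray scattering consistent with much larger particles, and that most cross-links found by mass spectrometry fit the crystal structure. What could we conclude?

Solution

Every observation would come from treated material, and a treatment that reshapes a specimen can do so identically each time. Formaldehyde occupies the acid's place, and particle size replaces nuclear volume. The cases share that logic without sharing a known mechanism, and here the bias runs upward. We might announce a large natural assembly that we had made ourselves. The cross-links would not protect us, since most can fit even in damaged samples.

We could conclude only that the treated particles are large. Formaldehyde at the 1% used for cells can aggregate purified proteins and disrupt assemblies within 10 minutes. Repeat with BS³, which at 1-10 mM leaves scattering essentially unchanged for up to an hour. Use fresh 1 mM reagent for 30 minutes, quench with 20-50 mM Tris, and measure untreated enzyme alongside. Compare background-subtracted curves below q ≈ 0.5 nm⁻¹, and credit larger species to the enzyme only if the untreated sample has them too.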